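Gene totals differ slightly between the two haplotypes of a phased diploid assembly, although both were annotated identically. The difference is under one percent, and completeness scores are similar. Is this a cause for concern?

No, a difference of under one percent with similar completeness is what you'd expect from a good phased assembly. Identical totals would be more surprising.

Part of the difference is real. The two haplotypes carry different numbers of copies in tandem arrays, some genes are present on only one, and an allele disrupted by a frameshift or premature stop may not be called. The rest is technical. Even an identical pipeline responds to small sequence differences, so a gene may be split in one haplotype and whole in the other, or a marginal prediction may just pass a threshold. Gaps and slightly different masking of transposons add a few more. If the individual has differentiated sex chromosomes, those can contribute too.

I'd carry on, and report the gene count and completeness for each haplotype separately. If you need a single reference, for ordinary expression analysis for example, choose the more contiguous and accurate one, adding any sex chromosome it lacks. A slightly higher gene count doesn't make a haplotype better. Avoid mapping to both together unless your method is allele-aware, since most reads will match twice and many counting tools will discard them.

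For a quick check while preparing the summary, compare counts for each pair of chromosomes. Small differences running in both directions are normal, while an excess concentrated in one block is worth viewing in a dot plot, as it may be a structural variant or a misplaced contig.

More work is only needed if you want to claim that particular genes are specific to one haplotype. In that case, map them onto the other with Liftoff, because many will turn out to be present but unannotated. For those still absent, look for long reads spanning the deletion and roughly half the usual depth over the gene when all reads are mapped to the haplotype carrying it. Expect more unpaired genes than the totals suggest, since differences in the two directions largely cancel.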